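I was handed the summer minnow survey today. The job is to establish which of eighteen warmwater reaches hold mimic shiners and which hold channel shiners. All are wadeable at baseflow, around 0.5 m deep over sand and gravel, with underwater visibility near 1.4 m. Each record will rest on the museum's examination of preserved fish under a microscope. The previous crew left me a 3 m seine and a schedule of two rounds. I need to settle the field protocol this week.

My first thought is whether the net is the right tool. With open-water minnows and more than 1 m of visibility, I would normally snorkel. A small seine can miss many reaches where a swimmer would see the fish, and slight haze does not favor the net, because its detection falls too.

But that advantage depends on a sighting being an identification. These two shiners are near look-alikes, and every record has to come from a specimen under a microscope. I could watch a school all afternoon and have nothing to put on either map. I need fish in hand, so I will seine as planned.

1. I will confirm that our permit covers vouchers, and ask the museum how many it needs and how to preserve them.
2. I will mark 150 m at each site and seine all the workable habitat, keeping effort consistent and recording the number of hauls.
3. I will retain candidate shiners from across the hauls, since one school could contain both species, and label them by reach and date.
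4. On every visit I will measure clarity, depth, velocity and temperature. I expect poorer detection in cloudier or faster water.
5. I will complete both rounds within the baseflow season, keeping the collections separate so that each reach has a detection history.
6. When the identifications come back, I will fit an occupancy model with logit detection depending on species and those measurements, including depth squared if the data support it.
7. From per-visit detection p, I will calculate the chance of missing an occupied reach in k independent visits, (1 − p)^k, and look at its uncertainty. If p were 0.4, two rounds would miss 36% and four about 13%, so I should reserve some spare field days.

Tomorrow I will check the net for holes and order jars.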